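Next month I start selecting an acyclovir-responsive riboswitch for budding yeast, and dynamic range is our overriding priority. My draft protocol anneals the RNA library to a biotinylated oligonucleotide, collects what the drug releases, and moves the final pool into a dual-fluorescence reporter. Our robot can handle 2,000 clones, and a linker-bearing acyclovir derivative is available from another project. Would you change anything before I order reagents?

Yes, I would send half the library through a separate selection on acyclovir resin, assuming the linker spares the binding groups. Oligonucleotide capture yields switches readily, but it washes out aptamers whose docking segment is paired internally. Your widest range could belong to one of those.

Give the capture half about seven rounds, using roughly 100 µM drug for five minutes. Give the resin half about ten, with blank-resin preclearing, twelve column volumes of wash and elution at roughly 500 µM. Archive everything.

Put capture rounds five and seven and resin rounds six, eight and ten into the 5′ UTR, and presort for expressing cells. Assay 100 clones from each, dividing normalised drug-free fluorescence by normalised treated fluorescence.

Once capture hits recur, commit the other 1,500 slots to late resin pools, however flat their averages look. You need about 3/f clones for 95% odds of seeing a hit of frequency f. Retest the standouts, then optimise their closing stems.

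Support for this rests on little data. Checking whether your resin hits anneal to the oligonucleotide will show what the extra arm contributed.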